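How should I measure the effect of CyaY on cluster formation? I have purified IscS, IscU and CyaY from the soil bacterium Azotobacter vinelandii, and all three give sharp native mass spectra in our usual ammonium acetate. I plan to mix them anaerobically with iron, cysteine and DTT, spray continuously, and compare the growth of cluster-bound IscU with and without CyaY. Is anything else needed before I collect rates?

Switch to deoxygenated 200 mM ammonium formate, pH 8.0. Your spray solution is also your reaction medium, and ammonium acetate inhibits IscS-driven assembly however sharp the peaks look.

Formate is partly inhibitory too, and the extent may differ for your proteins. Before spraying, follow assembly anaerobically at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, with matched concentrations and path lengths. The ratio of initial slopes estimates the slowdown. Check that CyaY acts similarly in both buffers, then report your MS rates as comparisons within formate.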